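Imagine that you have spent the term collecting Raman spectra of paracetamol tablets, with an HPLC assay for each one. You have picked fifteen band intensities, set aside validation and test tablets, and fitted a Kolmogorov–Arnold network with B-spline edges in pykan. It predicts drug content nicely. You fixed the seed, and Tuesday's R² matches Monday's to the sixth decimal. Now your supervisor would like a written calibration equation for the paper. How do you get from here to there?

You could press the symbolic button once and copy the answer. But that button picks a function for every edge and fits its constants, and tiny rounding differences can apparently tip those choices. Monday's equation might be excellent and Tuesday's worthless, with nothing in the network's score to warn you.

So first, give it a fair chance. Pykan works from whatever activations it last saw, perhaps one mini-batch. Feed the pruned network every calibration tablet, convert straight away, and then tune all constants jointly for about 200 steps with the sparsity penalty off. That sometimes helps, but guarantees nothing.

Second, and this is the part to remember, repeat runs that ought to be identical. Try ten or so seeds. Take at least three, including your worst and the one for the paper, and run each about six times, both within a session and after restarting Python. A well-behaved seed cannot speak for its neighbours. If the networks agree, the remaining scatter comes from conversion. Save each equation on the spot, because you may not see it again.

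Third, use the validation tablets. Note the network's accuracy, the printed equation's accuracy, its number of terms, and its fidelity. To get fidelity, sum the squared differences between equation and network predictions, divide by the summed squared deviations of the network's predictions from their mean, and subtract from one.

Fourth, call anything under about 0.5 a failure. That line is tentative, and an equation well above it can still lose accuracy, so check against HPLC.

Fifth, commit to an equation, then test it. Publish coefficients, seed and test score, plus median, range and failures, separately for repeats and for different seeds.

Since you want a formula, also try Chebyshev, power or Gaussian radial edges, chosen by cross-validation. Seed before creating weights, map training ranges to [−1, 1], and clip and flag anything beyond. The result may be longer, but there is nothing to convert.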